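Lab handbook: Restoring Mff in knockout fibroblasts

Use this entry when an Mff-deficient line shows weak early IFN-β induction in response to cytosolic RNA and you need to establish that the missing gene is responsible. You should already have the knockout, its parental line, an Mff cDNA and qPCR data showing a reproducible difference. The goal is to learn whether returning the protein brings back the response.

Our default is an unselected, short-term add-back. Stable wild-type Mff may become hyperphosphorylated at serine 146, an inhibitory AMPK site, and give a false negative.

1. **Prepare the construct.** Use full-length Mff, FLAG-tagged at the N terminus, in pcDNA3.1 or similar. Identify the AMPK site, because its number differs among splice forms.
2. **Lipofect without selection.** Begin at 1.25 µg per well in six-well plates. Avoiding stable expression is the choice that matters most.
3. **Match the controls.** Parental and knockout wells receive equal empty vector, and every group needs unstimulated wells, since plasmid can trigger interferon.
4. **Wait about 24 hours in ample medium.** Refine the interval by blotting total and phosphorylated Mff in a pilot. Hungry cells activate AMPK.
5. **Stimulate for about eight hours.** Transfect 1 µg/mL low-molecular-weight poly(I:C), then assay IFN-β mRNA. Later on, the parental response fades while the knockout's lingers, narrowing the gap.
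6. **Validate by phosphorylation.** Calculate phospho-Mff divided by total Mff for add-back and parental cells. Include a high reference (2 mM AICAR) and a low one (20 µM compound C), each treated for two hours. An upward band shift also suggests phosphorylation. Abundance and mitochondrial shape cannot replace this step, because phosphorylated Mff divides mitochondria without restoring signaling.
7. **Confirm function.** Require IFN-β above the vector knockout and a change from diffuse to punctate mitochondrial MAVS, which reflects clustering.
8. **Choose S146A if a permanent line is essential.** It cannot be phosphorylated at this site and rescues cytokines without obvious fission, though it largely loses AMPK control. Build wild-type, phosphomimetic S146D and vector lines for comparison.

This guidance rests on limited fibroblast evidence, and why stable expression raises phosphorylation is unknown. Inducible, knock-in and low-copy viral systems are untested. Apply step 6 to any failing line before blaming the clone.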